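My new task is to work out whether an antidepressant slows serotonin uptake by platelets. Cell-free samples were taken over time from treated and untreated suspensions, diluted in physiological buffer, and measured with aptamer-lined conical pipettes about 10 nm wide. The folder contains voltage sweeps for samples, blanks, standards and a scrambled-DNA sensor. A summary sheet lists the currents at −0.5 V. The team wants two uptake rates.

First I must return to the sweeps and extract the low-current branch, normally at +0.5 V. Rates built on the summary sheet could make both suspensions look inactive whatever the drug does.

The serotonin aptamer should expand on binding, spreading out its charge and probably freeing ion movement. Those changes work together to lift the low current but largely offset each other in the high current. As platelets remove serotonin, successive samples should therefore show the low current falling toward the blank.

I will express each reading as I/I_blank − 1 and convert it using that pipette's own standards. Readings on the plateau need remeasuring at greater dilution, since saturation would hide early uptake. After correcting for dilution, I can fit the initial decline in concentration, divide by platelet density, and compare treatments.

The mechanism is partly assumed, so I want confirmation from our standards. Added serotonin should weaken rectification while barely shifting the high branch, and the scrambled sensor should show no trend.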